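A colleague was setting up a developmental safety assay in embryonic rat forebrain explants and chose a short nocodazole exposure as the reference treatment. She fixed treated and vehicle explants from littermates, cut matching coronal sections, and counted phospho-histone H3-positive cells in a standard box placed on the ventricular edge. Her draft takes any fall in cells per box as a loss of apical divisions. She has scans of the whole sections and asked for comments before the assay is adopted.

The draft assumes that a box samples equally many progenitors in both groups. Nocodazole can flatten the wall and spread its apical endfeet, and a surface that becomes a quarter longer holds a fifth fewer mitoses per box even when none are lost. A standard box conceals that change.

The scans allow a repair. She should trace the apical contour between matched anatomical landmarks, calculate s = treated length ÷ littermate control length, and multiply each treated density by s. Counting every apical mitosis between those landmarks would serve equally well. The report should give raw density, s and corrected density, with intervals that include the error in s.

Spreading is not a consistent finding across laboratories, so she should verify it in rat by inspecting wall thickness and en face ZO-1 outlines. Equal expansion in both surface directions would call for s² with sections of constant thickness.

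Only a difference that survives correction should be scored as an effect on mitoses, and even that can reflect both altered arrival and delayed exit.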